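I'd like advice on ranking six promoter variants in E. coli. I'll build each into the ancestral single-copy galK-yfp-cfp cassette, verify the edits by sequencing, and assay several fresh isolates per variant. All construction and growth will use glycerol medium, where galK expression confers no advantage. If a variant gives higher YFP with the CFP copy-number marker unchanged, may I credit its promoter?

Yes. An unchanged marker misleads when E. coli evolve under selection for more galK expression, which enriches cells with extra copies, including copies the marker misses. Your variants are built directly and grown where galK brings no benefit, so nothing enriches those cells, however their duplications might form.

Read the variants and ancestor at the same growth stage, subtract background, and divide YFP by CFP. Normalize to the ancestor, average across isolates, and rank the six promoters by that value.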